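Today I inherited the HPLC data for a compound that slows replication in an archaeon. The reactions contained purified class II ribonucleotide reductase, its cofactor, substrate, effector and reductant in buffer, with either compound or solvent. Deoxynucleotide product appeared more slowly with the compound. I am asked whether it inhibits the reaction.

Could the low readings mislead me? In cultures they could, because slowed replication changes dNTP consumption, while death or rising NTPs can imitate poor supply. But these tubes hold purified enzyme, so nothing is replicating or dying, and product formation directly reports synthesis.

I will fit the initial slopes as usual and calculate percent inhibition as 100 × (1 − treated rate/control rate). A reproducibly lower rate means the reaction is inhibited. Findings in whole cells are mixed, so I would measure cellular pools before extending that conclusion to the organism.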